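When you screen TCRα chains in polyclonal T cells against an allogeneic tumor, a metabolic proliferation assay using only tumor stimulators misses about half of the chains that confer killing. These chains pass against splenocytes carrying the tumor's MHC haplotype. A negative tumor well therefore does not mean that a chain cannot kill.

One untested explanation is that tumor cells offer too little costimulation or too few peptides to drive division. Alternatively, the T cells may divide while the loss of metabolic signal from killed tumor cells hides their growth.

Either way, screen against both stimulators. This doubles the screening work, but splenocytes alone can also miss a killer.

1. Treat splenocytes of the tumor's haplotype with 25 µg/mL mitomycin C for 45 minutes at 37°C and wash. Plate 300,000 with 100,000 transduced T cells in round-bottom wells.
2. In parallel, treat tumor cells with 50 µg/mL for 60 minutes at 37°C and wash. Plate 50,000 with 100,000 T cells in flat-bottom wells, and include T cells alone.
3. Culture in 200 µL for 72 hours and measure proliferation. Keep every chain that, in either assay, significantly exceeds its own unstimulated or syngeneic backgrounds and the allogeneic responses of untransduced and vector-only cells.
4. Culture 600,000 T cells with 300,000 untreated fluorescent tumor cells in 2 mL for 24 hours, then count dead targets with 75 µM propidium iodide. Keep chains that kill above untransduced and vector-only cells and spare a syngeneic tumor.

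The effect is established in vitro for mouse C57BL/6 T cells against P815 tumor, and other systems may also be affected. Chains that fail both assays may still kill, so the true loss may be larger.

To keep a tumor-only screen in another system, test its rejects for killing, including a known killer, vector-only cells and a syngeneic tumor. If some rejects kill specifically, add splenocytes or screen directly for killing. If none does and the known killer works, keep your screen, provided you tested nearly all rejects. This check detects missed chains without explaining why they were missed.

Tumor-only screening with killing confirmation is also right when you need just a few killers from a large panel. If splenocytes lack the antigen, they cannot recover missed chains, so screen directly for killing. Otherwise, use both stimulators, advance chains that pass either, and let killing decide.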